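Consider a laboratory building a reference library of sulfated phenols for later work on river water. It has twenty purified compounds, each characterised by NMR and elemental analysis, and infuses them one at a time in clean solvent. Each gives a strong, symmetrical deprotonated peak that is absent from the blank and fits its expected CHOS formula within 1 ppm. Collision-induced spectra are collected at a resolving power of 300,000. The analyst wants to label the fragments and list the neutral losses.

A tandem spectrum arises when the instrument isolates everything within a mass window, breaks those ions apart and records the products together. What entered the window therefore governs the interpretation. In a natural extract, many unknown ions enter, and those separated by less than about m/R merge. A CHOS peak may then cover ions bearing P, Cl or F, and losses of those elements must be sought before filtering.

Here each solution contains one compound whose composition was established independently, and the solvent contributes no peak at its mass. Conventional subformula annotation is the right procedure.

Calibrate the spectrum, then assign each product using the precursor ion's atom counts as upper limits. Subtract the product formula from the precursor formula to obtain the loss, and verify it against the measured difference. An aryl sulfate, for example, commonly loses SO₃ at 79.9568 Da, while a carboxyl group often gives CO₂ at 43.9898 Da. Enter each loss with its formula, compound class, polarity and collision energy, and proceed to the next standard.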